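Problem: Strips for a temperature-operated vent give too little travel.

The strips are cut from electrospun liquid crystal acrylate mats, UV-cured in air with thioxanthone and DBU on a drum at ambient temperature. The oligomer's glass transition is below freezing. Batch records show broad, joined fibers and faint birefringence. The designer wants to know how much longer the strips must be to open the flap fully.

Remedy: Try collecting at about 50 °C before resizing anything. The fibers probably relaxed before they gelled, so their present strain may understate what the material can deliver. Cooling is the tempting correction, but only crosslinks preserve these fibers, and warmth apparently accelerates curing more than relaxation.

Measure the uncured clearing point and stay below it. Heat the drum surface by infrared lamp, with the chamber near 26 °C, 365 nm light at 0.4 W/cm² and a surface speed near 8 m/s. Use 8–16% thioxanthone and 12–20% DBU by oligomer mass. Favor short, tetrathiol-branched precursors, which supply more reactive ends than long linear ones.

The gain is not well established, so include an unheated control. Wash both mats in dichloromethane, then look for separate fibers by electron microscopy and alignment by polarized microscopy and X-ray scattering. If a mat is aligned but barely moves, lower its crosslink density with a somewhat longer precursor.

Measure reversible strain by load-free thermal cycling. Divide the required travel by that strain for a first length estimate, then test with the flap attached.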